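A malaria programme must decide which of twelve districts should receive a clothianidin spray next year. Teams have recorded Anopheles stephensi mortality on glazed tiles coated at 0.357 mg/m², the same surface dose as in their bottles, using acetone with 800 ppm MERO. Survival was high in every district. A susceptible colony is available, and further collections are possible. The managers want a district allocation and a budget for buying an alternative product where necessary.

No district will be reassigned on these counts. At 800 ppm MERO, clothianidin can be around a hundred times weaker on tiles than in bottles, so even susceptible mosquitoes would probably survive.

We will first raise MERO to 2000 ppm, subject to acceptable survival with adjuvant alone. This helps greatly, but a roughly tenfold gap may remain, so the dose also needs resetting. These magnitudes are tentative and will be checked with our colony.

Calibration will span 500 to about 0.006 mg/m² in fivefold steps, with an hour's drying, half an hour's exposure and 24-hour scoring. We will refine the transition, verify almost total kill on independent batches and provisionally screen at twice the dose lethal to 99.9%.

Districts will be retested under those fixed conditions, alongside colony controls and standard bottles. Colony survival in either format will suspend interpretation, and topical dosing will help resolve doubts about delivery.

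Since tile doses are unvalidated, we will budget for an alternative product only where standard assays with satisfactory controls confirm resistance.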